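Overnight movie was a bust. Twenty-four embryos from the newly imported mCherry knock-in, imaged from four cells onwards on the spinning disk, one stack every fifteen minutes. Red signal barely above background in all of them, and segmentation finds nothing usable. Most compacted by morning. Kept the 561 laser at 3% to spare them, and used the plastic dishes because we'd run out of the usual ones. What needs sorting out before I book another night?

My best bet is the imaging setup, starting with the plastic dishes and then the low excitation. However, you also need to establish that this line is visible at these stages. Compaction suggests the culture conditions were reasonable, and segmentation can wait until there is signal.

1. Get number 1.5 glass-bottomed dishes. Ordinary culture plastic is too thick for most high-aperture objectives and adds background. Imaging-grade polymer coverslip bottoms are fine.
2. Set the exposure on a short daytime booking. A setting of 3% can deliver very little light through a spinning disk. Try 10, 20 and 40% at 200 to 300 ms, with 2 by 2 binning, and check the emission filter using a known mCherry sample.
3. Check when the reporter comes on. A paternally inherited allele may be faint until the morula or blastocyst stage, and an endogenous promoter may not be active before implantation at all. Even a cassette with its own PGK promoter can follow its host gene's timing, so use the stage when the embryo strongly transcribes that gene as a first guess. Ask the originating lab which stages they have imaged.
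4. Confirm the parents' genotypes and the cross. A heterozygous parent should give about twelve carriers out of 24, so bad luck won't explain this, but a misidentified import could.

The quickest test is to image last night's embryos, if you still have them, on glass beside wild types of the same stage, then try fresh four-cell embryos. If both ages are visible, the setup was the problem. If only the older ones are, expression starts late. If neither is visible while your positive control is bright, look again at about E4.5, then genotype them by PCR.

For the next night, use the lowest exposure that segments reliably on a test stack, with steps of 2 to 3 µm. If light dose worries you, lengthen the interval to 20 or 30 minutes, provided tracking allows it, and keep unimaged siblings in the same dish for comparison. If the reporter is simply too late, start the movie later, or inject H2B-GFP mRNA into zygotes to track the early nuclei.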